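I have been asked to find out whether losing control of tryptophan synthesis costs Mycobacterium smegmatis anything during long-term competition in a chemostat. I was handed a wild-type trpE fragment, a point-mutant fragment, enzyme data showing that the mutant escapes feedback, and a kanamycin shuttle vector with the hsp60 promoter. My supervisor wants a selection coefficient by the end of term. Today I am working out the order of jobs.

The natural first move is to make both plasmids in DH5α. But hsp60 will be on there too, so I could get the wild type and never see a correct mutant. Would LB, or having no partner subunit on the plasmid, spare the cells? I can't assume so, since this failure can occur despite both. Worse, a rare survivor might be inactivated, and I would wrongly conclude that deregulation costs nothing.

So I'll prepare competent M. smegmatis first and put the mutant ligation straight in. I'll dephosphorylate the vector, ligate, desalt, and pulse at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. All of the recovery goes onto 25 µg/mL kanamycin for three to five days. Then I'll run junction PCR and digest and sequence amplicons of the promoter and entire gene, with no E. coli rescue. Before competing anything, I want to see increased fluoro-anthranilate tolerance without tryptophan.

The precedent is slight, comes from BCG, and only suggests toxicity. I'll test spare aliquots of both ligations in DH5α myself.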